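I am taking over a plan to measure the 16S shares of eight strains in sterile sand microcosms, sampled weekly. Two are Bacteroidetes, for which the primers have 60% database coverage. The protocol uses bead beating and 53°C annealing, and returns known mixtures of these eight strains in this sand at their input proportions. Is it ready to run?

I will be inferring composition after extracting and copying unlike sequences, and any member recovered poorly would swell the others' shares. That happens with malaria parasites in tissue, where a probe that misses some of one species makes another seem more dominant. In natural soil I couldn't even take the direction from that 60%, since a poorly covered phylum can be overrepresented. I would need group-specific qPCR to look for errors both ways.

But such errors require unequal recovery among the members actually present. Known mixtures of my strains keep their proportions from sand to sequence, and the microcosms contain nothing else. That answers directly what the database figure only guesses at. I will run the protocol as written and report the read shares unadjusted.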